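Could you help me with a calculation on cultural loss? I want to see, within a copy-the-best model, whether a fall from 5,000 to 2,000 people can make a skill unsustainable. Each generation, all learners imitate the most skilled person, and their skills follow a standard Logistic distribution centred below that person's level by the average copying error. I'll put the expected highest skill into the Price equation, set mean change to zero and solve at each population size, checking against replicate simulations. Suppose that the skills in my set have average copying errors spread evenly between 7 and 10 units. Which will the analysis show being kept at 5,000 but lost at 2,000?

The balance here is between the copying error, which pulls each generation down, and the luck of the best learner, which pushes it up. For N draws from a standard Logistic distribution with scale 1, the expected maximum lies above the centre by the harmonic number H(N−1), which is very nearly ln N + 0.577. The steady change in mean skill per generation is therefore ln N + 0.577 − α, where α is the average copying error. Setting this to zero gives critical errors of 9.09 at 5,000 people and 8.18 at 2,000, a gap of ln 2.5, or about 0.92.

One concern is that this gap depends on the Logistic's exponential tail. A Normal distribution with the same variance would give thresholds of roughly 6.7 and 6.2, halving the gap and losing all your skills at both sizes. That matters if you apply the numbers to real populations, but you are asking what happens within a model that specifies the Logistic, so it does not alter this calculation.

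Another is whether random fluctuation could hide the difference in your simulations. The best learner's level varies with a standard deviation of about 1.3 units per generation, whereas a skill in the middle of the gap gains or loses about 0.46. Over 100 generations, that is a trend of about 46 units against noise of about 13, so the difference will be clear. Only skills very near a threshold will need longer runs.

The analysis will show that skills with average copying errors between about 8.18 and 9.09 are kept at 5,000 but lost at 2,000, which is about 31% of your set. Those from 7 to 8.18, about 39%, are kept at both sizes, and those from 9.09 to 10, about 30%, decline at both. Your simulation averages should agree.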